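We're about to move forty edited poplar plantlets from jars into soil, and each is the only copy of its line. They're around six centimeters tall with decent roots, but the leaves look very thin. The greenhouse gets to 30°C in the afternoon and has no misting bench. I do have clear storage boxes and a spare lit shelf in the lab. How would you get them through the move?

I'd wean them in the clear boxes on the lab shelf for three to four weeks before they see the greenhouse. Thin leaves are normal in culture, but they control water loss poorly. First, back up every line by putting a shoot tip or nodal cutting on fresh medium, ideally letting it get established. Then move five plants and give them a week before committing the rest.

Loosen the jar lids for two or three days beforehand. Working one plant at a time, rinse off all the agar in lukewarm water, since its sugar feeds mold. Plant into small, individually labeled pots of moist, fresh peat mix and perlite, about two to one, then water, drain and box immediately. Use several boxes so that one outbreak of rot can't take everything, and keep the pots out of standing water.

Aim for 22 to 24°C and sixteen hours of gentle light, around 50 to 100 micromoles per square meter per second. Check the temperature inside a box, as lamps can warm it. Keep the lids closed for the first week apart from a brief daily airing, then prop them progressively wider over the next two weeks. Start quarter-strength fertilizer once new growth appears.

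If a plant wilts, close the lid and go back a step, or give it its own clear bag. If you see mold or darkening stem bases, isolate those plants, remove dead tissue, ventilate more and water less. A healthy tip can often be rerooted even when the base is lost. Some original leaves will probably shrivel, so judge progress by the new ones.

They're ready for the greenhouse once they have two or three new leaves and have managed several days uncovered. Move them on a cool evening, under about 50% shade, and reduce that over two weeks. Leave the lids behind, because a closed box in the sun can cook them within an hour.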